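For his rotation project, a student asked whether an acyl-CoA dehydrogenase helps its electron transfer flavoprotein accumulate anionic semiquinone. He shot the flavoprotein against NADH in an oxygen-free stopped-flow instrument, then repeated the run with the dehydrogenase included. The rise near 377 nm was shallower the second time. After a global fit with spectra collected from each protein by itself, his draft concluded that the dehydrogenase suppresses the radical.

Shallow traces arise when less radical forms, but also when binding makes each radical absorb less, even as more accumulates. His fit assumes away the second possibility. Only one protein pair supplies the precedent, so he should test it directly.

He should combine dithionite-prepared semiquinone with dehydrogenase anaerobically, adding no further reductant, and look for absorbance below the dilution-corrected sum of the parts. Electron paramagnetic resonance (EPR) must exclude radical loss. His conclusion should then follow from matched frozen endpoints with and without dehydrogenase, quantified by nonsaturating EPR against identically measured spin standards.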